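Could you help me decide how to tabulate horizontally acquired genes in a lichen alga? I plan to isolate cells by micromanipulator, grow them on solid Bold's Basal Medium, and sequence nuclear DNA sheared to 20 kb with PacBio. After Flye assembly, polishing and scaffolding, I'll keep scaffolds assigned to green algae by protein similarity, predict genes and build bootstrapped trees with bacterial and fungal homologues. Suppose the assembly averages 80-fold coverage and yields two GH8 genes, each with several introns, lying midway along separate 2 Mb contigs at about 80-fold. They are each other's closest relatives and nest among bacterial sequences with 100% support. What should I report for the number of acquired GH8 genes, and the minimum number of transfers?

The telling detail is that both genes sit deep inside 2 Mb algal contigs at ordinary coverage. Bacterial-looking genes raise the question of contamination, but that would require two separate misjoins despite long reads, with the contaminant also matching the alga's 80-fold depth. Both genes also have several introns, which bacterial DNA would not supply. They belong to the algal genome.

Report two acquired GH8 genes and a minimum of one transfer. Because they are each other's closest relatives within a well-supported bacterial group, a single acquisition from a bacterium followed by duplication explains both. Their separate locations do not require a second transfer, since duplicates often end up far apart.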